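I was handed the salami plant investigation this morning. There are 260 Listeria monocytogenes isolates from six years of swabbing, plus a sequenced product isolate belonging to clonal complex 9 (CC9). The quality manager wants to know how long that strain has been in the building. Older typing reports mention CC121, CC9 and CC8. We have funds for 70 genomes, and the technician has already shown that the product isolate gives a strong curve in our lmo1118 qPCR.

What catches my eye is that the assay targets lmo1118. That gene can be missing from some members of a clone while their closest relatives keep it. One strong curve therefore gives me no licence to discard negatives, and doing so could hide the earliest match.

I need a positive reason for every exclusion. After the CC9 run, I will test negatives for CC121 and then CC8, following their frequency in the old reports. First I must run known positives and negatives at matched DNA concentrations and set each Ct cutoff just beyond the early true positives. Otherwise a late, nonspecific curve could throw out an isolate I want.

Anything negative throughout or borderline gets a species check and first claim on sequencing. Remaining slots go to marker positives across years and rooms, plus a few exclusions as a check. Genome-wide distance will decide matches, and unsequenced candidates stay unresolved.

Evidence for frequent loss rests on one clone, so ours may be unaffected. I will find out by searching the reads of any CC9 among the leftovers.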